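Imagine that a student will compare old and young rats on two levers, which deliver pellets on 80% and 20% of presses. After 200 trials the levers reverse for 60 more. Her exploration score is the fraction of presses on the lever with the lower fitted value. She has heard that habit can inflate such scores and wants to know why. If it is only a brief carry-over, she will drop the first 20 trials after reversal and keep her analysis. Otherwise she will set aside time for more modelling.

**1. Why does the inflation happen, and how much of that is known?**

Part of it follows from the definition. After the fitted values cross, the previously preferred lever is the lower-valued one, so every press on it is scored as exploration, regardless of cause. The mechanism is known in a basal ganglia model with a slowly learning habit pathway. When reward-guided control weakens there, habit gains influence while still favouring the old option dozens of trials later. The cost is a few extra unrewarded choices per 40 trials. Whether ageing does this in rats is an open question, so she needs to examine her own data.

**2. Will dropping 20 trials be enough?**

No. A slow habit can outlast that window, so late trials remain ambiguous. Separate learning rates for better and worse outcomes than expected do not resolve it either. She should choose the extra modelling.

**3. What should that work consist of?**

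As a provisional guide, she should compare the age difference on the plateau before reversal with the difference late after it. Similar increases favour general randomness. An increase confined to the later period, in runs on the former lever, calls for fitting both habit and slow relearning.

The first model to try updates the pressed lever's value by Q ← Q + α(r − Q), where r is the reward, allowing separate α for positive and negative errors. Each lever also has a trace, starting at zero and updated by H ← H + η(c − H), with c equal to 1 if pressed and 0 if not. She fits P(former lever) = logistic(βΔQ + κΔH), taking former minus new and estimating η so that the trace can be slow. She then compares versions in which age changes habit weight κ, value sensitivity β or learning rate α.

Finally, she should simulate rats differing in just one of those ways and analyse them exactly like the real ones. Unless the three kinds come apart, she should report a "lower-value choice rate" and give all three explanations beside exploration.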